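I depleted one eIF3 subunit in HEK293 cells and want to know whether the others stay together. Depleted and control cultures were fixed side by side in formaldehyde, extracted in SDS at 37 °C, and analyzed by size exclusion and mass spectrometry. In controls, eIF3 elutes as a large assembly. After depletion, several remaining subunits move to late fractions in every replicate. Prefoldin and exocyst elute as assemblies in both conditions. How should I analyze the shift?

Dismissing this shift as failed fixation would discard what is probably your biological result. That failure arises when a complex gains too few covalent links to survive SDS, a particular risk in or facing the mitochondrial matrix when only cytosolic markers have been checked. Your target is cytosolic, and it survives the identical procedure in control cells. Prefoldin and exocyst show that fixation also worked after depletion. You can make the usual comparison.

1. Use a calibration made in your SDS running buffer to convert peak positions into apparent masses.
2. Check alignment between runs using the unchanged complexes, and normalize for sample loading.
3. Divide each eIF3 peak's apparent mass by that subunit's monomer mass. A ratio near one suggests free protein. An intermediate peak with a ratio well above two may be a subcomplex. Set void peaks aside.
4. Define the assembled window from the controls. For every subunit and replicate, divide the intensity within that window by the intensity across all resolved fractions.
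5. Compare these proportions between conditions, treating each culture as a replicate. Report differences with confidence intervals, and correct for multiple testing across subunits.
6. Examine total abundance separately, because subunits that lose their partners are often degraded.
7. Calculate the median pairwise Pearson correlation among subunits that remain large, and confirm that their peaks coincide. This identifies a candidate residual core.
8. Map the released subunits onto the known eIF3 structure to see whether they lie near the depleted one.

If the differences hold, report that depletion reduces the association of those subunits with eIF3. Restoring the depleted protein is the normal test of specificity. There is no reason to change the crosslinker or repeat the fixation optimization before analyzing these data.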